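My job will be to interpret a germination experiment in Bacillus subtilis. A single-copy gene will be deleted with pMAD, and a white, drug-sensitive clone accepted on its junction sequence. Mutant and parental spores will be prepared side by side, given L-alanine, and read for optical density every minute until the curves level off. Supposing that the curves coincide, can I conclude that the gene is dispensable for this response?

A delay hidden by a late endpoint would be the standard objection, but readings every minute dispose of it.

My weaker link is the step from "removed from here" to "not present". An unchanged outcome argues against a component's importance only if the component is really gone, and looking where it used to be can't establish that.

The junction speaks for the native locus, and the plate tests for the vector. An expressed copy elsewhere could give me matching curves even if the gene were needed.

Some pMAD clones of B. subtilis do acquire a displaced copy despite a single-copy parent. I don't know how, how often, or whether it would be expressed, but I can't yet call this strain a knockout.

Before anyone makes spores, I'll test several purified candidates with two primers inside the deleted region. I need a product from the parent, none without template, and an unrelated locus amplifying from each candidate. I'll write "dispensable under these conditions" only if the matching curves come from clones with no internal product.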